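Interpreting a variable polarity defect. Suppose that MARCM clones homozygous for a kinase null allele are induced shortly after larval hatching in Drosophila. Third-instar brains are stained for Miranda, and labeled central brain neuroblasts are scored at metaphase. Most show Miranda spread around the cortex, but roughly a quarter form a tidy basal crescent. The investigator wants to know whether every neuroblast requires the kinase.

The first task is to establish that the cells with crescents are mutant. GFP shows only that GAL80 repression has ended. Central brain neuroblasts can shut down an intact tub-GAL80 transgene and transmit that state to their progeny, creating labeled lineages that are still heterozygous. These may account for something like a fifth of clones, though the share depends strongly on the insertion.

Devote one channel to genotype. Stain for the kinase, or place a GAL4-independent marker distal to the FRT on the GAL80 arm and require its loss. Make these calls with the Miranda channel hidden, calculate penetrance from verified mutants, and state how many clones were rejected. Neither bright GFP nor a second UAS reporter can substitute, because silencing produces both.

Also count neuroblast clones per lobe, zeros included, in unshocked siblings (b) and induced larvae (m) reared alike. The ratio b/m approximates the false fraction. If it is near one quarter, the crescents are compatible with a fully penetrant defect. Only crescents in verified mutants call for another explanation.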